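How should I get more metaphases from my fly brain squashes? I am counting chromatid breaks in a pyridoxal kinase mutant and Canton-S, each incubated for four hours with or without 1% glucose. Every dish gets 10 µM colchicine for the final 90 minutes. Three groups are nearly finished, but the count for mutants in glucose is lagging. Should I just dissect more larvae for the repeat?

The lagging group is the one that combines the mutation with glucose, and that combination lets spindles survive colchicine. About four in ten mitotic cells are affected, so extra dissections would add material without improving arrest. Look for anaphases on your slides, and confirm with tubulin staining of parallel brains.

For the repeat, put all four groups in 1.7 mM tyrosine from the moment incubation begins. That is 0.31 mg/mL, and it dissolves poorly, so use warm 0.7% NaCl and add the 10% fetal bovine serum once it has cooled. Use 2 mL per dish at 25°C and keep your present timing. You should be left with roughly half as many resistant cells. Try for 800 metaphases from at least eight brains per group, reporting breaks per 100 metaphases by brain.

Do not substitute pyridoxal phosphate, which aids arrest but lowers breakage itself. Higher or longer colchicine exposure is untested.

Your existing counts remain usable, because tyrosine has no detectable effect on breakage. Support for that is limited, though, so run mutants in glucose without tyrosine alongside the repeat.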